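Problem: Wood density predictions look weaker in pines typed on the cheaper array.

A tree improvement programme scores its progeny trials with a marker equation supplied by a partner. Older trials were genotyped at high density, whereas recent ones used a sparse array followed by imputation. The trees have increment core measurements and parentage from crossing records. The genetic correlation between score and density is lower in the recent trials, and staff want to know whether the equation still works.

Check first: See whether the model treats the score as perfectly inherited. Imputation mistakes, stray pollen and swapped labels all produce variation that does not follow recorded parentage. With the score's residual held at zero, independent noise should scale the correlation by roughly the square root of the score's heritability.

Test: In each set of trials, fit score = mean + additive tree effect + residual, using the pedigree. Heritability well under one warrants checking identities, parents and imputation.

Fix: Excluding training trees, refit score and density by bivariate REML with trial design effects for density and an unstructured genetic matrix. Estimate both residual variances, starting the score's at no less than 5% of its total. Because cored trees also have scores, estimate the residual covariance, whose omission should inflate accuracy if it is positive. Divide the genetic covariance by the product of the genetic standard deviations, and report this with score heritability and standard errors.

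Limits: The bias sizes are theoretical, so compare old and new fits. Freed residuals will not make an unsuitable equation useful.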